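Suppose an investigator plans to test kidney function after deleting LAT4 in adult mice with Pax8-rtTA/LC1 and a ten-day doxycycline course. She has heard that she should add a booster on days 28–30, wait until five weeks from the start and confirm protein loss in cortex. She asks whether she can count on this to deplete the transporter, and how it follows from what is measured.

Yes, she can expect about 90% depletion. Transport is performed by protein, so let P be the knockout-to-control ratio of β-actin-normalized LAT4 in cortical membranes. A functional test then probes a loss of 1 − P, whatever the mRNA reads. At two weeks, transcript is nearly absent but P is around two thirds, giving only one third lost. At five weeks with the booster, P is around 0.1, giving nine tenths lost. She should therefore follow that schedule, confirm that P is near 0.1, and then test function.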